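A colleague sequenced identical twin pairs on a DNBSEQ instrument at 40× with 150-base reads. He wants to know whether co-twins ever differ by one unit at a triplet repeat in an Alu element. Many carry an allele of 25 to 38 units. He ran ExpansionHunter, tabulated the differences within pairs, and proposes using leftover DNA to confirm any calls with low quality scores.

Sequence deep long-read amplicons from both twins in every pair, and keep the short reads for SNP haplotypes. Whatever the instrument, few 150-base reads cross a longer allele with enough flank to anchor inside an Alu. Standard callers can get more than half of such carriers wrong, though that rate is not established across loci. A missed allele can resemble a confident homozygote, so quality scores cannot tell him whom to retest.

He should run long-range PCR from unique flanking sequence, record the products on a gel, and purify them. About 3,000 spanning nanopore reads per twin is a workable target. All samples need the same basecalling model and the same repeat boundaries in a caller such as TRGT, because a model change alone can shift counts by more than the one unit he seeks. He should inspect reads for stutter and dropout wherever calls conflict with the gel, haplotype or co-twin.

Before describing any difference as exact, he should size a subset independently by capillary fragment analysis.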